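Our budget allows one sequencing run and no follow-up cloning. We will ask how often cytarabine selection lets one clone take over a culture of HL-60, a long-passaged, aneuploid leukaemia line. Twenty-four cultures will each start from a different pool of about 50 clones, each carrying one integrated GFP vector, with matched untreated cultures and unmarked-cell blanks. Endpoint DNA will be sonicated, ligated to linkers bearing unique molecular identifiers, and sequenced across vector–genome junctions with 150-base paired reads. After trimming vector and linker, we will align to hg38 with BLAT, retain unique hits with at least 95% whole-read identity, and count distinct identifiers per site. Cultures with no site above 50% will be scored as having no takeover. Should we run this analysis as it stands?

Your call depends on a clone's share of counted molecules matching its share of cells. Sonication avoids restriction-site bias, the identifiers handle PCR duplication, and the blanks reveal background. Untreated cultures will show how much dominance arises without cytarabine. Aneuploidy could change a junction's copy number and shift a borderline call, but a duplication would leave an overwhelming winner obvious.

The alignment filter is more troubling, because a clone has only one junction. If that lies in a young repeat or segmental duplication, it may have no unique hit. If it lies beside an HL-60 rearrangement or sequence absent from hg38, it may fail the whole-read identity threshold. Paired reads and varied fragment lengths will rescue some sites, but others could lose most or all of their reads.

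Suppose such a clone makes up 80% of a culture. Its molecules disappear from both numerator and denominator, and the remaining clones are rescaled to 100%. You would probably score no takeover, or you might crown the wrong clone. With about 1,200 starting clones, I would expect some to be affected, and even a 5% loss rate would give roughly a 40% chance of missing at least one of ten true winners. Your controls would not reveal this, since they pass through the same filter, and you have no follow-up cloning to catch it.

Fortunately, you only need to tell clones apart, and the junction sequence does that without a genomic address. The same sequencing run will serve.

So change the analysis before scoring. After removing vector-only reads and background seen in the blanks, cluster reads by the sequence immediately flanking the vector, allowing for sequencing errors. Count distinct identifiers per cluster and apply the 50% threshold across all genuine junction clusters, mapped or not, using BLAT only to annotate them.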